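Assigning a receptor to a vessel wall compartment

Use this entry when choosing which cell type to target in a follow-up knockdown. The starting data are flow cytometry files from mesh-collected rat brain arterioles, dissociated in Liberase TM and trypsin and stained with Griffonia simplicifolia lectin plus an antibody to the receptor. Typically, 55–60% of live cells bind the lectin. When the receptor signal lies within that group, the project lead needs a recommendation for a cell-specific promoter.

1. Provisionally assign the receptor to smooth muscle. In these digests the lectin can label muscle and leave endothelium negative, so borrowing its endothelial meaning from mouse brain could send the knockdown to the wrong cells.
2. Restain with lectin, anti-CD31, anti-CD11b and the receptor antibody in separate colours. This is the decisive check, because the binding pattern has not been consistent across laboratories.
3. Plot lectin against CD31 for live singlets. Distinct populations support the assignment, while extensive overlap means lectin cannot make it alone.
4. Read receptor signal separately in lectin-positive, CD31-negative cells and in CD31-positive cells. Exclude CD11b-positive events from both, since myeloid cells may also carry the receptor.
5. Sort the lectin-only cells and run quantitative RT-PCR against whole cortex and the antibody-positive CD31/CD11b fraction. Enriched Acta2 and Myh11, with other lineage markers depleted, confirm muscle identity.
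6. Recommend a smooth muscle promoter if the receptor follows that confirmed population. An endothelial promoter needs evidence of receptor on CD31-positive cells.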